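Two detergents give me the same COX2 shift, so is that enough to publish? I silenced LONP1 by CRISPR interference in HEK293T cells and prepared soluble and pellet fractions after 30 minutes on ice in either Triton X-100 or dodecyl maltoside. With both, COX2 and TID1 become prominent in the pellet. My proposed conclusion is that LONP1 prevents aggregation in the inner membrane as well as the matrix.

The membrane half of that conclusion needs another test. Both extractions are gentle, so both can leave COX2 in loose clumps or partly dissolved membrane. Sonication can release much of such material while aggregated matrix proteins remain insoluble.

Pick one detergent and make control and silenced lysates at about 2 mg/mL. Reserve some input, then **sonicate half of each lysate before centrifuging**. Try eight pulses of 5 seconds on ice, without foaming. Sonicating the finished pellet in urea tells you nothing, because the fractions have already been separated.

Spin all tubes for 20 minutes at 20,000 × g and 4°C. Wash the pellets twice in PBS, dissolve them to the original volume in 8 M urea with 1% SDS, and blot equal volumes. Work out pellet/(pellet + supernatant), confirming that TID1 still pellets after silencing and that SOD2 and VDAC dissolve.

Keep your conclusion if the extra COX2 resists. Otherwise, report insolubility that is sensitive to sonication. The evidence covers too few proteins to predict how much yours will move.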